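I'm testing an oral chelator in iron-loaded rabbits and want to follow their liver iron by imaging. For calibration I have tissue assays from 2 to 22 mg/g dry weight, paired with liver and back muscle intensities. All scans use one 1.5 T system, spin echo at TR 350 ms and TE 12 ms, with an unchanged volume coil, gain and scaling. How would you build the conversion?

Start from mean liver intensity, S, without dividing by muscle. Fit ln(iron) = a + b × S and read off iron as exp(a + b × S). An unchanging setup gives a muscle reference little to correct, while its own variation enters every estimate. With short TR and moderate loading, that can blur the decline you want to see.

Rabbits need their own validation. Fit liver/muscle the same way, predict each rabbit from the others, and adopt the ratio only if errors shrink. Recalibrate if hardware, gain or scaling changes.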